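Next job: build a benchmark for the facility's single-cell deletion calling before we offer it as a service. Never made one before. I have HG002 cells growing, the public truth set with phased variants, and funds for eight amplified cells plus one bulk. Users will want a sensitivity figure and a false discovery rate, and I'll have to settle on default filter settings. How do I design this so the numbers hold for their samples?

Measure sensitivity on inherited heterozygous deletions, and measure errors as false calls per cell. A false discovery rate based on thousands of germline deletions would flatter samples with only a few somatic ones.

1. Grow a fresh clone for about 20 doublings and take the cells and bulk from one harvest, since HG002 cultures carry real mutations missing from the truth set. If cloning fails, use one low passage flask and expect more background.

2. Use the exact service protocol, with cells at about 30× and PCR-free bulk at 60×. Record failed amplifications.

3. Score bulk-confirmed deletions within the confident regions. Run the whole pipeline, including phasing, hiding test deletions from germline subtraction.

4. Tune on odd chromosomes in four cells, starting at three supporting reads and mapping quality 30. Compare allowing zero and one reference read on the deletion haplotype, with no deletion reads on the other, since misalignment makes many real deletions fail perfect linkage. Allowing one admits more artifacts, so also try a per-cell support cutoff, set where the candidate rate per phaseable position levels off with rising support. Freeze the default rules, then test on even chromosomes in the other four.

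5. Report sensitivity by size and repeat context, with the range across cells. Downsample depth and thin the SNPs to mimic users' samples.

6. Count calls absent from both truth set and bulk as an upper bound on false positives, scaled to the genome.

Quote FDR by expected burden: at 50% sensitivity and two false calls per cell, it is 29% for ten true deletions and 4% for a hundred. For frozen nuclei, other new material or a change in depth or chemistry, recheck sensitivity against the user's matched bulk.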